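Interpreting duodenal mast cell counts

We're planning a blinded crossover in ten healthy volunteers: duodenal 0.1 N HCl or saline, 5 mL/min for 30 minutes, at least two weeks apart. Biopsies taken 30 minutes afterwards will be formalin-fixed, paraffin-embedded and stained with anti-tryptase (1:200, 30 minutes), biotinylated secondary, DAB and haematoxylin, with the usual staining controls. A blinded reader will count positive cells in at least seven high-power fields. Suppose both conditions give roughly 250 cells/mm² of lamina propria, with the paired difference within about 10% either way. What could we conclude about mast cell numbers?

Tryptase is stored in the granules that mast cells release, so it is natural to wonder whether cells activated by acid could drop out of the count. To disappear, though, a cell would have to lose nearly all its tryptase. Mast cells hold a large store, release in the mucosa is usually partial, and amplified immunostaining readily detects what remains. A partly emptied cell may look paler, but it still counts as one cell.

The direction of the effect also matters. Loss of staining would lower the count after acid, whereas your counts match. For it to conceal a real increase, acid would have to add mast cells in almost the same number as it made invisible. Your biopsies come only an hour after the infusion begins, and recruiting and maturing mast cells, or producing them by division, takes days or longer. That coincidence is too implausible to alter the reading.

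You could conclude that this acid exposure produces no appreciable change in duodenal lamina propria mast cell density at 30 minutes after infusion, with about 250 cells/mm² under both conditions. The crossover removes stable differences between volunteers, two weeks is ample washout for such a brief challenge, and blinded counting protects the comparison from reader expectations. Report the mean paired difference with its 95% confidence interval. If that interval lies within about 10% either way, the data argue against a change larger than roughly 25 cells/mm².

The conclusion applies to cell numbers in healthy people at this time point. Whether acid activated the resident cells is a separate question, since they can release mediators while their number stays the same.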